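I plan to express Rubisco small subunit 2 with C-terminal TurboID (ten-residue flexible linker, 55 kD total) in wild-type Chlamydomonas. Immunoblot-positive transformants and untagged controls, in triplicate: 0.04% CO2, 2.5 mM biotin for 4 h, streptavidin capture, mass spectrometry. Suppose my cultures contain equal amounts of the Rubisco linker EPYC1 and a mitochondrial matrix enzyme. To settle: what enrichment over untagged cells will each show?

TurboID adds about 35 kD to a much smaller subunit, so the question is whether the fusion still reaches the pyrenoid. To fail, it would have to miss chloroplast import, assembly into Rubisco or recruitment to the matrix.

Import depends on the N-terminal transit peptide, which a C-terminal tag leaves intact. The small subunit's C terminus is exposed on the holoenzyme, and the flexible linker gives the tag room. In wild-type cells the fusion will assemble alongside native small subunits, so each holoenzyme should retain plenty of normal EPYC1-binding sites. Size is also a weak objection, because the matrix has no enclosing membrane and recruits Rubisco through binding. One or two tags add only about 6–13% to a 550 kD complex. The fusion should therefore follow the rest of Rubisco, most of which is in the pyrenoid at 0.04% CO2.

EPYC1 binds small subunits directly, contains lysines and will spend the four hours within labeling range. The mitochondrial enzyme is separated from the bait by the double membranes of two organelles, and any encounter between precursors in the cytosol will be brief. Its nonspecific bead binding, or any natural biotinylation, will be shared by the untagged cells.

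I expect EPYC1 to be strongly enriched, roughly several-fold to tens of fold depending on background. The mitochondrial enzyme should be near 1-fold (log2 ratio near zero), if it is detected at all.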